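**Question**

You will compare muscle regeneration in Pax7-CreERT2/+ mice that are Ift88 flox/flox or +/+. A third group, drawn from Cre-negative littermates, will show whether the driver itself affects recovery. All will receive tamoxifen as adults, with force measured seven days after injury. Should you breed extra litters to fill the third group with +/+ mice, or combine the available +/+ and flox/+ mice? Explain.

**Model answer**

Pooling genotypes raises the possibility of a partly treated reference, which would conceal some of any effect measured against it. This requires the added animals to have actually lost something. Cre-positive flox/+ mice have: tamoxifen deletes one Ift88 allele, which can reduce ciliation and regeneration and so narrow their difference from knockouts.

The third group, however, has no Cre. Its floxed alleles are never excised, so both genotypes keep two working copies. The knockouts already have their Cre-matched control, and further breeding would only cost animals. Combine the available Cre-negative +/+ and flox/+ mice, and run the experiment as planned.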